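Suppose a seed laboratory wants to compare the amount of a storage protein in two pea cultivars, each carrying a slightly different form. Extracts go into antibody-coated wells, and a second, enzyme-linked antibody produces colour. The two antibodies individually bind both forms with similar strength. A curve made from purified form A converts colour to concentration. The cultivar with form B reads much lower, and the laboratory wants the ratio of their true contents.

Write the signal as f(kc), where c is concentration and k describes response in the assembled sandwich. Separate affinities do not fix k, since capture might alter the detection site.

Inverting A's curve gives B's reading as rc, where r = kB/kA. Diluting d-fold gives rc/d, so even a fourfold error preserves linearity.

Because r cannot be predicted, purify both forms from their cultivars, quantify them by A280, and titrate them together in matched matrix. Then r = apparent/known, and c = reading/r, provided r is constant. Reading each form against itself cancels k, giving the contents to compare.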